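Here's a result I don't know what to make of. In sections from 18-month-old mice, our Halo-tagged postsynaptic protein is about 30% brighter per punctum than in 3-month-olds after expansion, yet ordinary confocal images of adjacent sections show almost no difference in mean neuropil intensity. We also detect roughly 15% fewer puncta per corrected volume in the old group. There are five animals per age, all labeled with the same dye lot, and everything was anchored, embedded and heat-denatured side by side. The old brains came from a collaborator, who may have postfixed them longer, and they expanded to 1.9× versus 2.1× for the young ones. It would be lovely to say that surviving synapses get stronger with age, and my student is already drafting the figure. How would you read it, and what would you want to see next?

I'd hold the figure, because age is confounded with processing. Longer fixation could reduce expansion and retain more protein through denaturation. Less expansion also merges neighbors, giving fewer, brighter puncta. Notably, (2.1/1.9)³ is 1.35, so concentration alone could explain your 30% if you measured mean or peak intensity. The flat confocal signal cannot decide this, since 15% fewer puncta at 30% brighter gives only about 10% more overall.

1. Reanalyze integrated intensity using each gel's own expansion factor, and blur the young images to matching biological resolution.
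2. Measure retention in matched volumes before and after expansion, excluding lipofuscin. If it differs, try skipping denaturation, since lightly anchored sections in a high-acrylamide, low-acrylate gel can expand twofold in water alone. This varies between labs and may fail with heavier fixation, so check one section per age for cracks and distortion.
3. Get the fixation records and postfix young tissue both ways to see whether that reproduces the effect.

I'd believe it if it persisted in identically fixed, equally expanded cohorts, though "stronger" needs physiology.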